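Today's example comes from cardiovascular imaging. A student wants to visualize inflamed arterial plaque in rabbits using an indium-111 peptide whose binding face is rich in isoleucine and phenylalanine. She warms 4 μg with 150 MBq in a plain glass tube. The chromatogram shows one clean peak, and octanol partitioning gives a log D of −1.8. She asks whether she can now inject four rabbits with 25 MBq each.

On paper she has plenty. In practice she should count on one rabbit at best, because glass may retain more than four fifths of such a small peptide load. Log D describes the whole molecule, whereas one greasy face is enough for adsorption. And whatever sits on the wall never enters the chromatogram.

That allowance has little replication behind it, so she must measure. She draws off the liquid, counts it and the empty tube, and divides the decay-corrected liquid activity by the starting activity. She then repeats this in silanized glass with 5, 15 and 30 μg, keeping volume and heating constant. Her supply is starting activity multiplied by recovery, purity and the decay factor.

You may object that unlabeled peptide blocks the target. In excess it does, but a modest amount can improve uptake in tumors, probably by filling sites elsewhere. Whether plaque behaves similarly needs its own biodistribution, with injected mass recorded. She should choose a mass that gives both reliable recovery and good uptake, then verify a full batch.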